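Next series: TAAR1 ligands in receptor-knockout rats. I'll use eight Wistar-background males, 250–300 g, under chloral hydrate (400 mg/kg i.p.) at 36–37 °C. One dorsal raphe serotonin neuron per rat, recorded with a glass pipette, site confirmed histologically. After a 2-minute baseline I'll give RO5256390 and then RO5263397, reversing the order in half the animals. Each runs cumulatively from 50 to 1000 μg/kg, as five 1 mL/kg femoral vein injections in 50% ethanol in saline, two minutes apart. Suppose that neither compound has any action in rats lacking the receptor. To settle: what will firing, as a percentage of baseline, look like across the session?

If neither compound acts without the receptor, my first expectation is a flat line, but I need to check what else goes into the vein. Each injection carries 0.5 mL/kg of ethanol, or about 0.4 g/kg. Five give about 2 g/kg, and all ten give nearly 4 g/kg within roughly 20 minutes. A rat clears only around 0.3 g/kg per hour, so almost all of it accumulates. Spread through body water, that gives roughly 2.5 to 3 g/L after the first compound and 5 to 6 g/L after the second, with higher peaks after each bolus.

Could the solvent change firing by itself? It would have to reach neuroactive concentrations, and it does so within the first few injections. Ethanol tends to depress dorsal raphe serotonin neurons, and here it adds to chloral hydrate, whose active metabolite, trichloroethanol, is a similar depressant. I would also expect falling blood pressure and depressed breathing, with some haemolysis from the concentrated boluses. Deleting TAAR1 offers no protection against these.

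Reversing the order won't remove the problem, because ethanol rises with cumulative dose in every rat. It will mimic a dose-response curve, and whichever compound comes second will look more inhibitory.

So I expect firing to start near 100%, perhaps with brief disturbances at each injection, and then fall progressively well below baseline in both order groups. Some cells may fall silent or be lost, and some rats may die late in the series. I can't predict the exact slope, but the decline would be a vehicle effect that could be misread as off-target drug action. Before running this, I would reformulate in saline if solubility allows, or in a minimal amount of a tolerated cosolvent, and confirm that ten matched vehicle injections leave firing, blood pressure and breathing stable. Only then would I expect a trace near 100%.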